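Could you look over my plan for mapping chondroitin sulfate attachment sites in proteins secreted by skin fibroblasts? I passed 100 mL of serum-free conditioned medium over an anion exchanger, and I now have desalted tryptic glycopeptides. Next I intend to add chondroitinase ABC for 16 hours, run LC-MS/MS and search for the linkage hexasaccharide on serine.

Add a nuclease step first. Your column also concentrates nucleic acids, which can inhibit chondroitinase enough that octasaccharides predominate after 16 hours. Your search would silently miss them.

Incubate with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate, wash by ultrafiltration, then add chondroitinase.

Search 993.2809 + 379.1115n + 79.9568s Da on serine, with zero to four extra disaccharides (n) and s sulfates, especially if you skip benzonase. Evidence for tryptic preparations is indirect, so compare treated and untreated aliquots.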